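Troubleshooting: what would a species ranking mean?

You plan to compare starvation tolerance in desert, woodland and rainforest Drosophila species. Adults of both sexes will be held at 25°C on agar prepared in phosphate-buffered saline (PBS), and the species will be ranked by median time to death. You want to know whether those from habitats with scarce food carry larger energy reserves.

Such rankings come from animals responding both to lack of food and to the surface they drink from. Within a single laboratory Drosophila genotype, females starved at 29°C die sooner on PBS medium than on mineral agar, which sustains them for up to some ten days. Males reportedly gain less. Other species and temperatures need their own test, and unequal responses could reorder your ranking.

To check, make 2% agar with the holidic diet's published ions, trace metals and acetic acid buffer (10 kcal per litre of medium), omitting everything else. Divide a batch of each species between this and 2% PBS agar, with a few vials of 15 per sex on each. Renew vials on alternate days and count deaths twice a day.

Longer survival does not make either medium a better gauge of reserves. Measure triglyceride and glycogen before starvation to compare storage, and near death to test exhaustion.

Report any change in rank, and run the main comparison on one medium: mineral agar if it lengthens survival, and PBS if it does not.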